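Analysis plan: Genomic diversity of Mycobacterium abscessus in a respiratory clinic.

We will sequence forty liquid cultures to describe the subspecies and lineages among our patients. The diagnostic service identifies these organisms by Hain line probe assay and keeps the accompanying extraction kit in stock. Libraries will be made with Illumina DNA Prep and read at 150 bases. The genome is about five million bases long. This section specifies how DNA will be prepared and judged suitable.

DNA that has passed through alkaline lysis can still support tagmentation, even though alkali separates strands and the transposase needs them paired. For tuberculosis cultures, GenoLyse followed by precipitation and bead clean-up can perform comparably to CTAB. Rejecting our stocked kit on chemical grounds could therefore commit us needlessly to a day-long extraction. The evidence is narrow and does not cover M. abscessus, so adoption will depend on a pilot.

1. We will split individual cultures, including some with scant growth, between GenoLyse and CTAB. Cells will be heat-inactivated, saline-washed and DNase-treated.
2. GenoLyse will be used as directed, except that heating at 95°C will last ten minutes. Lysates will be cleared at 21,000 × g for ten minutes.
3. To 190 µL of supernatant we will add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. One hour at −20°C will precede a ten-minute spin at 4°C.
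4. Pellets will be washed in 70% ethanol, dried, taken up in 20 µL of water and cleaned with an equal volume of AMPure XP beads.
5. Extracts will be screened with a roughly 600 bp PCR known to amplify this species. Yield and A260/230 will be recorded but will not determine acceptance. Poor ratios can accompany good libraries, while Xpert buffer can give high yields and failed libraries. Any other reagent will need its own test.
6. We will compare library concentration, fragment size, mapped fraction and median depth between routes, since passing PCR does not ensure success.
7. The ceiling on mean depth will be calculated as reads × read length × mapped fraction ÷ genome size. Five million reads with an assumed 80% mapping would allow at most 120×.

We will adopt GenoLyse if it performs comparably, including on sparse cultures, and set read allocations from the observed depth. Otherwise we will use CTAB.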